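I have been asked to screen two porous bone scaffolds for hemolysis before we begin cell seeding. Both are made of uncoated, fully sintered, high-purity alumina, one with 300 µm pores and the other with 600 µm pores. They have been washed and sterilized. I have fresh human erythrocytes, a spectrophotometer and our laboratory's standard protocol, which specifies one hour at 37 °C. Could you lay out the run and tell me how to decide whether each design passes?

An early hemolysis reading can understate damage when a scaffold keeps dissolving or exchanging ions with the medium. That is why reactive ceramics, such as calcium magnesium silicates, need both a 1-hour and a 24-hour reading with controls for each. Your pieces are sintered alumina, which is essentially inert in buffered saline, and they carry no coating that could degrade. That continuing chemistry is absent, so your standard one-hour protocol is the right screen.

1. Wash the erythrocytes and suspend them in sterile phosphate-buffered saline at the concentration your protocol specifies. Use several donors if they are available.
2. Place each design in three tubes, with equal scaffold mass and equal suspension volume. Make sure the liquid fills the pores and covers each piece.
3. Alongside them, prepare the same quantity of cells in saline as the negative control and in water as the positive control. Add blanks containing scaffold and buffer only.
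4. Incubate all the tubes together for one hour at 37 °C. Handle them gently, since hard pieces tumbling about can rupture cells.
5. Pellet the cells, collect the supernatant and give it a second spin to remove any loose grains.
6. For each tube, take the absorbance at 541 nm less that at 700 nm, and remove the relevant blank value. Call the result A.
7. Calculate percent hemolysis as 100 × (A_scaffold − A_negative)/(A_positive − A_negative).

Confirm that the saline supernatant is nearly colorless and that the water control has lysed fully. Then give the mean and spread for each pore size. By convention, a value below 2% is non-hemolytic and one above 5% is hemolytic. For anything between, check for washing residues or rough handling and repeat the run.

If both designs come in below 2%, report them as non-hemolytic under the stated conditions, including the incubation time, and proceed to cell seeding.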